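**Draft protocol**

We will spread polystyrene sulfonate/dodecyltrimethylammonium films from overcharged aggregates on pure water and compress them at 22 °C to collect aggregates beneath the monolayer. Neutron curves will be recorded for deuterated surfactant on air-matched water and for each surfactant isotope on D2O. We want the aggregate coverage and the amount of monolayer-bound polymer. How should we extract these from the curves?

**Comments**

Combining separately prepared samples means deciding which quantities must be equal. A wrong restriction rarely announces itself, because other parameters compensate. In fitting free energy curves, for example, pinning the noise too low makes the curve artificially rough.

Here, one compulsory coverage could give a compromise true of no film, while the bound polymer shifts to cover the discrepancy.

Coverage may depend on isotopic composition. In polyethylene imine/dodecyl sulfate films, roughly 40% in two contrasts can drop below detection with deuterated surfactant on D2O. The cause is unproven, and neither size nor direction is established for your mixture, so test it:

1. Simulate every contrast from zero coverage to beyond your highest estimate.
2. Share the chains, headgroups, bound polymer and extended-layer thicknesses.
3. Fit the underlying surfactant and its attached polymer separately for each contrast, allowing both to vanish.
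4. Compare with a fully shared fit, and keep the contrasts tied unless separation clearly helps.
5. Report any zero as no extended structures resolved, since deuterated surfactant is hard to see against D2O.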